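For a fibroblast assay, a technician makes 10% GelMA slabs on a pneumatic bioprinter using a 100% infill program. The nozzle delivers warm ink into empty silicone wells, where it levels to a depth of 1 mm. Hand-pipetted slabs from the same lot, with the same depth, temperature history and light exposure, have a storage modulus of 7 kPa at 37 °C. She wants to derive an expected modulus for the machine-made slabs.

Begin with what sets the measurement. A gel's bulk storage modulus depends on its polymer concentration, how thoroughly the polymer is crosslinked and how continuous the network is. We can write the printed G′ as the cast G′ divided by a factor F, which collects whatever fabrication does to those three things.

F can be large when GelMA is extruded into a sacrificial gelatin microparticle bath. Particles probably become mixed into the ink and later melt out, leaving pores even at full infill. In that setting, a tentative planning value for F is 15–20, well beyond what modest dilution and porosity corrections suggest.

Here, however, the ink enters empty wells and levels as a liquid. Consider each contribution in turn.

First, there is no surrounding fluid to dilute the ink, so its concentration remains 10%.

Second, the lot, depth, temperature history and light exposure match those of the pipetted slabs, so crosslinking should match too.

Third, there are no bath particles to trap, and the deposited lines merge before curing. The network should be as continuous as one delivered by pipette.

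It follows that F is about 1. The printer is simply filling a mould, and the expected G′ is **about 7 kPa**. Applying the bath factor would give around 0.4 kPa with no physical justification.

She can go ahead with the cast value and her ordinary quality checks. She should inspect the slabs for bubbles, take 8 mm punches from about three independent runs and let them equilibrate in the same medium as pipetted controls. She can then test both sets between sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s, and report the measured mean and spread as the starting bulk stiffness for her assay.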